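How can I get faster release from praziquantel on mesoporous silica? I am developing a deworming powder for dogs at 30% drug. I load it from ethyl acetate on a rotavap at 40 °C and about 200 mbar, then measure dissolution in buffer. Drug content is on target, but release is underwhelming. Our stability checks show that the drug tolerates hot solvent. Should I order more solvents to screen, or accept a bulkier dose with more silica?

The detail that stands out is 40 °C at 200 mbar. With fenofibrate, such cool evaporation leaves some crystals and makes release much slower. The likely cause is that the solution saturates before the silica has adsorbed the drug, whereas hot solvent keeps it dissolved longer. Temperature can have a bigger effect than solvent, so raise it before adding silica. That means removing the vacuum, since at 200 mbar the liquid boils cool even in a hot bath.

1. Keep ethyl acetate if it dissolves your drug well. Dissolve 2.4 g in 100 mL and add 5.6 g of silica.
2. Vent the system and rotate at about 50 rpm at atmospheric pressure, with the bath hot enough to boil the solvent at 77 °C. Continue until no liquid is visible, allowing up to about 30 minutes. This is the step that matters most.
3. Only now pull below 10 mbar for 30 minutes. The best drying temperature is unsettled. Measure residual solvent afterwards.
4. Examine fresh and stored powder by both calorimetry and X-ray diffraction. Melting near the drug's normal melting point suggests external crystals, and lower melting suggests confined ones. Diffraction can catch traces that calorimetry overlooks.
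5. Run non-sink dissolution on hot and cool batches, because even nearly amorphous powders can release very differently. Sample for two hours so that you see any precipitation.
6. Square the difference in percent released at each time point and average the squares to get D. Calculate f2 = 50 log10[100/√(1 + D)]. A result below 50 means the profiles differ.
7. Reduce the loading only if the hot batch still releases slowly or crystallizes. Fenofibrate's ceiling is around 30% in 16–19 nm pores, but yours may differ.

This advice comes from one drug on one silica at bench scale, and the effects of temperature and pressure have not been separated. Your own comparison will tell you whether it carries over to praziquantel.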